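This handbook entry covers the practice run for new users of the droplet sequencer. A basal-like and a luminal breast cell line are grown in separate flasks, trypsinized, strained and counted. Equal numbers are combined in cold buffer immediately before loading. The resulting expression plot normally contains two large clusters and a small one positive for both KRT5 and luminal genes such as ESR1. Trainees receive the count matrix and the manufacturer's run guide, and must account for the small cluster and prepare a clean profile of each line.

1. Use the manufacturer's doublet rate for the number of cells recovered. That figure can be far too low for digested epithelium, where different cell types arrive still joined by junctions. These lines grew apart and met only at loading, so mixed barcodes arise through the chance capture that the figure describes.
2. Remove empty droplets and damaged cells, because they distort the cluster fractions.
3. Calculate the expected mixed share as 2 × a × b × d, where a and b are the proportions of the lines and d is the listed rate. With equal proportions and a 6% rate, expect about 3%, since half of random pairs contain two cells of the same line.
4. Run the usual doublet caller at the listed rate, and remove its calls along with the mixed cluster. There is no reason to raise the setting to allow for attached basal and luminal neighbors.
5. Average normalized expression within each remaining cluster to obtain the two profiles. Record the recovery and rate so that another user can repeat the filtering.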